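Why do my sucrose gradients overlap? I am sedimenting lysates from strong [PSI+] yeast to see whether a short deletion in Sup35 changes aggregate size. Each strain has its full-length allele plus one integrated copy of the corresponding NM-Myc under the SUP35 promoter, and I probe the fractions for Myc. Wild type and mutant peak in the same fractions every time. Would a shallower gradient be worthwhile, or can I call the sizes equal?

Best answer: Change the strains before you change the gradient. NM-Myc joins the aggregates inside the cell, and such a fragment can erase a mutation's effect on their size. One copy, the native promoter and a matching deletion do not prevent this. If the difference is gone before lysis, no gradient will recover it.

Grow wild type and mutant without NM-Myc, confirm similar Sup35 levels, and probe the fractions with an antibody against Sup35. Also run these lysates on a semi-denaturing agarose gel (SDD-AGE), since sedimentation reflects bound proteins as well as polymer size. Base your conclusion on this pair.

If you need Myc, place it between the M and C domains of full-length Sup35 carrying the matching allele. Run tagged and untagged pairs together, and keep the tag only if it preserves the direction and rough size of any difference.

Masking is established for just one deletion in one background, so your sizes may really be equal. For now, report "no detectable difference in the presence of NM-Myc."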